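A glance at flask trials would suggest that sucrose is poor food for starting a bacterial film on water-filter carbon. In fact, the minerals in a closed flask of groundwater run out. In flowing columns sucrose beats complete broth, probably because the water keeps delivering nitrogen and phosphorus. A ranking of candidates can thus reflect whichever supporting ingredient is scarcest.

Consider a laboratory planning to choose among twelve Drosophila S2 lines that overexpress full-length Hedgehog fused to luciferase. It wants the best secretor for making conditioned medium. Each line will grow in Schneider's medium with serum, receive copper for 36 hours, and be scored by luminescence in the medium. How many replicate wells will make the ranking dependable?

These wells, like the flasks, hold a fixed ration, and the counterpart of the minerals is cholesterol. Fly cells cannot synthesise it, and Hedgehog consumes it in cleaving itself into the mature form. A line making abundant precursor could look ordinary because much of it waits inside, uncleaved. More wells would only make that underestimate more precise.

Serum-containing medium can supply too little cholesterol for this job. Adding more increases cleavage and secretion of the full-length fusion, though not secretion of truncated HhN, which skips the reaction. No flow system is needed. Add a water-dispersible concentrate at 1× for five days before induction and throughout it. In a pilot on a strongly expressing line, compare 0, 0.5×, 1× and 2×, and adopt the lowest healthy dose at which the cleaved fraction on a blot levels off. Calculate replicate numbers from the scatter at that dose.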